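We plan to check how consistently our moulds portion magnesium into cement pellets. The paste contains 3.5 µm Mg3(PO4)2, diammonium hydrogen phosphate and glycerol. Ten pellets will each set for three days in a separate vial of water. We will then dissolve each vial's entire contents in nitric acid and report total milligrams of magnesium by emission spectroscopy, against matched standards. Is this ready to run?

Leaching would be most people's concern, but you are analysing the water along with the pellet.

I did pause at the intensive milling, because a stronger treatment can deliver less of what is wanted. Vessels grown on chips, for instance, stop carrying fluid reliably when given too much tumour-conditioned medium. In your kind of paste, fine powder can give dittmarite in place of nearly all the struvite, probably by restricting water access.

That may well happen, but it could mislead you only if your result depended on which hydrate forms. Both dissolve in the acid, every magnesium atom stays in the vial, and you are not dividing by a set mass that includes crystal water. Run it as written, and report the mean and coefficient of variation.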